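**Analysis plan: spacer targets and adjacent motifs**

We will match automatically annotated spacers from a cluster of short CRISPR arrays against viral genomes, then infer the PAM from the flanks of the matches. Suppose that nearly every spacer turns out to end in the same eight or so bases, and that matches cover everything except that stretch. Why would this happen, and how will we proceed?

Such a block is repeat sequence annotated as spacer. It can defeat full-length matching and shift flanks off the PAM. The error is established in one CRISPRCasdb cluster from Leptospira interrogans serovar Lai. Degenerate end repeats might shorten the consensus, or the finder might reuse one shortened repeat across arrays, but neither explanation has been tested.

We will stack distinct, identically oriented spacers by each end, which reveals misassignment but not its origin. Although the search benefit is unquantified, we will return shared blocks to the repeats, extend the remaining outer repeat equally, and take queries and flanks from the corrected boundaries.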